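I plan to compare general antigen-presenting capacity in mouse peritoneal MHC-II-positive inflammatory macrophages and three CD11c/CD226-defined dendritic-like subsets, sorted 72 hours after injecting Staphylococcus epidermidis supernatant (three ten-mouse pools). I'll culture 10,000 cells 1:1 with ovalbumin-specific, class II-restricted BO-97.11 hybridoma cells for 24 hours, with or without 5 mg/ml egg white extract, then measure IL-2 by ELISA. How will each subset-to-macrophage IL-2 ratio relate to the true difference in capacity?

Ovalbumin is glycosylated and can enter through the mannose receptor, so cells with less receptor could look like poor presenters. That would matter if antigen were scarce. However, ovalbumin is about half of egg white protein, giving you roughly 60 µM for 24 hours. At that dose, fluid-phase uptake should amply supply the class II pathway in all four populations, so receptor differences are unlikely to distort the comparison.

After subtracting the no-antigen wells, each ratio should reflect the real direction of the difference, with values above one marking better presenters than the macrophages. Read its size as approximate, since hybridoma IL-2 output is not strictly proportional to displayed peptide.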